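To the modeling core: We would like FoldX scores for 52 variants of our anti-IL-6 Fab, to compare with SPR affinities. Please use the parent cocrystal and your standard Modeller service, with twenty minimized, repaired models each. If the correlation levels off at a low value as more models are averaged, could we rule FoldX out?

That plateau would show consistency among repeats from a single source, which conceals anything affecting them all. Likewise, a person's bias toward shapes or details can test consistently within one session yet differ next week, probably because a temporary state lasts throughout the session.

Your Modeller ensemble amounts to one session. Its shared errors could hold the plateau down and cost you a good score.

The benchmark tests the builder along with FoldX, however carefully we minimize and repair. Rosetta models can give about twice the correlation, though evidence beyond one antibody is lacking. Before you reject FoldX, let us add twenty Rosetta models per variant and parent, with matching template and minimization. We would compare the pipelines by bootstrapping over variants, then confirm the winner on a reserved subset.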